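How do you know that you have kept the right part of a sample? When adrenal tumour cells are cultured in domes of gel, some migrate out and form organoids on the surrounding floor. Harvest only the dome and you miss them, while perhaps collecting a dense cell cluster that merely resembles an organoid.

Or take serum prepared for metabolite analysis. Acetonitrile precipitates the proteins, and the pellet is thrown out. Signals can be weaker than when acid is added first, probably because bound metabolites leave with the proteins. In both cases, routine decides which portion counts, while the target may lie elsewhere.

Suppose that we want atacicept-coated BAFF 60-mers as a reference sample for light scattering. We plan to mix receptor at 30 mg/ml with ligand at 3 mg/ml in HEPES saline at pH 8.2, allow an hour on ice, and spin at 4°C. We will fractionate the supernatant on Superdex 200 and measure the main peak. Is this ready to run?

The supernatant is our dome, and the pellet is the place where nobody looks. This complex happens to precipitate almost completely on ice. Our main peak would be free receptor, so we would lose the reference material and might measure the wrong species.

For serum, the fix comes before precipitation. Here we can recover the target afterwards, since the precipitate, however irreversibly crosslinked it looks, dissolves at room temperature into intact, coated particles. Why it does so is unknown.

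Verify that with an aliquot, then change the plan. Keep the cold pellet and redissolve it in the same buffer at room temperature. Do any clarifying spin and the chromatography at that temperature. Collect the early peak, keep it off ice, and confirm single particles by microscopy before using it as a reference.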